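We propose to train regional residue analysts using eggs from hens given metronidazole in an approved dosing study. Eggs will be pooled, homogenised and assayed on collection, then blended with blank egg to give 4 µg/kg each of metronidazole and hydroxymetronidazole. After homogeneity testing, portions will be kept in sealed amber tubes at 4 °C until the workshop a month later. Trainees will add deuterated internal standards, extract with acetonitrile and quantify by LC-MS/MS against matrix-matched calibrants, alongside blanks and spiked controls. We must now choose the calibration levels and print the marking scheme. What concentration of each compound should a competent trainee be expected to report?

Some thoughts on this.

What could move the result away from 4 µg/kg? Light can degrade nitroimidazoles, but the tubes are amber. Extraction losses and ion suppression should be corrected by the deuterated standards and matched calibrants. Uneven blending will show in the homogeneity test. None of these worries me much.

Will the egg stay unchanged for a month? I doubt it. An intact egg keeps well because its barriers and antimicrobial white protect the yolk. Homogenising mixes those compartments and can introduce bacteria. I see no pasteurisation or preservative in the plan. Raw liquid egg normally keeps for days at 4 °C, and cold-tolerant organisms can become abundant over weeks.

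Would that affect these compounds? It could. Growing bacteria use up the oxygen in a sealed tube, which favours reduction of the nitro group. Both analytes carry that group, and the reduced products would escape the usual transitions. The drug is far too dilute to suppress growth. Losses could start late and differ between tubes, so early homogeneity offers little protection.

Would the workshop controls reveal this? Probably not. Standards added that day cannot correct for earlier destruction. Fresh spikes could recover perfectly while a competent trainee finds little in the incurred sample.

Can I predict what remains? Not reliably, because it depends on the organisms present. I expect a real risk of results well below 4 µg/kg for both compounds, possibly below quantification. I am fairly confident of the hazard, but unsure of its size.

I would therefore not print 4 µg/kg for refrigerated portions. Freeze them straight after blending, at minus 20 °C or colder. Then assay several just before the workshop and mark against those values. With that change, I expect close to 4 µg/kg of each, and calibrants from about 0.5 to 10 µg/kg should serve.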